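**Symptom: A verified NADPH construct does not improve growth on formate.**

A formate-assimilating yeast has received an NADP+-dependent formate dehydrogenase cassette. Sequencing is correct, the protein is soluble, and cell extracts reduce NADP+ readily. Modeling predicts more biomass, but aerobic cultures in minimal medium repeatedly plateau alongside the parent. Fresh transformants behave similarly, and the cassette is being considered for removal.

An unchanged plateau can contain both a gain and an offsetting loss. Formate inhibits complex IV, producing reactive oxygen species (ROS), and extra NADPH may increase them. Models and extract assays miss this cost. Evidence is limited to one yeast lineage and other labs report mixed effects, so test your strain before removing the cassette.

1. **Compare both strains with and without protection.** This is the decisive step. Use at least three independent clones and 10 mg/L butylated hydroxytoluene, vortexed in from a 1,000-fold acetone stock. Give controls equal acetone, and reduce the dose if the parent suffers.

2. **Exclude growth on reserves.** These can fuel about two doublings, so passage repeatedly and run carbon-free controls. Use flasks unless plates perform equally well.

3. **Score final biomass.** Compute I = (treated engineered / treated parent) / (untreated engineered / untreated parent), with a log-scale confidence interval. Require both I above one and an engineered advantage under treatment. Equal gains indicate general relief.

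4. **Measure stress.** Stain separate samples for 30 minutes with 20 µM dichlorofluorescin diacetate (excitation/emission 485/535 nm) or 200 nM MitoTracker Red FM (581/644 nm), normalizing to optical density. Use glycerol plus formate if cells are scarce. Masking predicts more ROS and less mitochondrial signal with the construct, both reversed by protection.

5. **Confirm independently.** Induce antioxidant defenses with 10 µM menadione for six hours in preculture, then repeat the comparison.

6. **Build in protection if growth improves.** Keep the cassette and overexpress cytosolic superoxide dismutase or glutathione reductase, choosing by growth and ROS. Retest the combined strain, since individually protective enzymes can raise ROS together. Measure dry weight per formate consumed before claiming better yield.

Persistently high ROS makes the test inconclusive. If ROS was never elevated, or drops without better growth, examine in vivo flux, ATP supply or assimilation.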